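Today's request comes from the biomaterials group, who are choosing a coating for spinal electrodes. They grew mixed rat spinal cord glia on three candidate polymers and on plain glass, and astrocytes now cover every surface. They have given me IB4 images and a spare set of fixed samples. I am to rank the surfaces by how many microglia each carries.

A coating that keeps microglia ramified could look nearly empty, because IB4 may barely separate those cells from astrocytes while staining round ones brightly. I will stain the spares for Iba1, IB4 and nuclei, then rank surfaces by nucleated Iba1-positive bodies per unit area. The lectin will tell me only what proportion are round and bright. The evidence is qualitative and comes from cortical cultures, so I will test it on our glass controls by marking lectin-positive cells first and seeing how many more Iba1 reveals.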